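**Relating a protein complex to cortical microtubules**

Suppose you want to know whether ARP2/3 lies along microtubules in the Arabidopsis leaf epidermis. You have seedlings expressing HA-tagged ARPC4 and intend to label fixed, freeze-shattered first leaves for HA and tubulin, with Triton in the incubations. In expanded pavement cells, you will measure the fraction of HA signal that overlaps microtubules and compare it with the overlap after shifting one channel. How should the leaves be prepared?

An overlap image records the protein that remains after fixation and about two days in detergent solutions. Practical experience with tagged ARPC4 is that ARP2/3 washes out during this handling unless the tissue is pre-fixed with the crosslinker MBS, even though the complex withstands 1% Triton in microsomes. Sharp microtubules therefore do not show that the HA channel is trustworthy.

Begin with **20 minutes in 400 µM MBS**, freshly diluted from dry DMSO into PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton. Follow with an hour in the same buffer and detergent containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Both baths are used at room temperature and must be free of Tris, glycine and thiols.

Wash, freeze-shatter, and permeabilize for an hour in PBS with 0.1% Triton. Apply antibodies in PBS with 0.05% Triton and 50 mM glycine. Use untagged leaves to establish background, and calculate overlap in pavement cells whose tubulin labeling shows that antibodies entered.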